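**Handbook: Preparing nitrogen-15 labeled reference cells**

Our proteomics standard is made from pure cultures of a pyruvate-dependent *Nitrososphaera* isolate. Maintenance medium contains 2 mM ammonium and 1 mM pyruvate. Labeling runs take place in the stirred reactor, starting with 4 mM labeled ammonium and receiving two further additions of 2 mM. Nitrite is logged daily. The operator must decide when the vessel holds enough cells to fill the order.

1. **Match every 2 mol of ammonium with at least 1 mol of pyruvate.** Start with 2 mM and add 1 mM with each feed, making 4 mM altogether. Although the cells get their carbon from CO2, pyruvate is spent destroying the peroxide they release. The maintenance dose may run out, halting growth while labeled ammonium continues to become nitrite.
2. **Screen for bacteria.** Extra pyruvate favors contaminants.
3. **Establish the yield early.** Divide the gain in cells by the gain in nitrite. *N. viennensis* gives roughly 3–3.5 × 10⁷ cells/mL per mM, but our isolate needs its own figure.
4. **Count through to harvest.** The nitrite log can look healthy after division has ended. Fluorometry of extracted DNA is a quicker substitute once calibrated against qPCR.
5. **Act if counts flatten while nitrite rises.** Bring total pyruvate up to half of all ammonium added, then recount to confirm recovery. Waiting for oxidation to stop wastes label.
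6. **Size an uncounted, undersupplied harvest cautiously.** Volume equals cells required divided by the last measured density or known plateau, divided again by the fraction recovered.
7. **Begin gassing with 0.5% CO2 at pH 7.5.** Plain air slows growth, probably by stripping CO2, while 2% can leave more ammonium unused.
8. **In continuous runs, recalibrate at each dilution rate.** Yield can be well above the batch value. Choose the rate afresh for a richer feed, which may pass through partly unused.
9. **Check for wall growth before calculating rates.** Drain, rinse and refill with sterile medium. Prompt nitrite formation reveals biofilm, which sheds cells and conceals washout.

The pyruvate ratio rests on limited evidence from *N. viennensis*, and the true minimum is unknown. Your late counts show whether it suits this isolate. It may be unnecessary where catalase or partner organisms remove peroxide.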